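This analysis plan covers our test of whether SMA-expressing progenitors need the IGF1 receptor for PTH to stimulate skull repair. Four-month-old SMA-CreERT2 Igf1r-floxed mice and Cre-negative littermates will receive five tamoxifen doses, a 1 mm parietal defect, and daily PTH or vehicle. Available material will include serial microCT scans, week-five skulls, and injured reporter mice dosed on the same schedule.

We will quantify outer periosteal, leading-edge and dural new bone as three separate areas on mid-defect sections, averaged per animal. Reporter-positive sites, expected to be the outer surface and edge, will provide the primary endpoints. At each, we will test genotype and the genotype-by-treatment interaction.

Whole-region microCT will be secondary because some 60% of new bone arises along the dura, where SMA-CreERT2 recombines poorly, and can mask a true deficit elsewhere. An unchanged dural area will not be taken to mean that those cells can do without the receptor.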